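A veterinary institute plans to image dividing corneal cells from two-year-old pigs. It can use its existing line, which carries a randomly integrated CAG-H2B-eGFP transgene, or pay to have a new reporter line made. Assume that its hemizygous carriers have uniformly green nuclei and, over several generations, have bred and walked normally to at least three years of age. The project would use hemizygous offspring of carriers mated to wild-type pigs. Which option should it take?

Question 1. When is a histone-GFP pig line a cause for concern?

The concern arises when its apparent health rests only on cells and young piglets. Pigs with a strongly expressed, randomly integrated construct combining CAG-H2B-eGFP, interferon-β matrix attachment regions and PGK-puro can develop inherited lameness, tremor and ataxia at three to five months. Surplus fusion protein is one possible explanation. New lines intended for adulthood should therefore use a heterozygous ACTB knock-in.

Question 2. Which fact settles the institute's choice?

Its carriers stay healthy for years, generation after generation. They have passed well beyond both the age of onset and the age needed for the project. That adult record supplies the evidence that early fluorescence checks cannot, and the planned matings leave the transgene dose unchanged.

Question 3. What should the institute do?

It should genotype the offspring, confirm nuclear signal in the cornea and continue routine health checks. A higher dose, such as in homozygotes, would need fresh monitoring, but none is planned. The institute should keep and use its existing line.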